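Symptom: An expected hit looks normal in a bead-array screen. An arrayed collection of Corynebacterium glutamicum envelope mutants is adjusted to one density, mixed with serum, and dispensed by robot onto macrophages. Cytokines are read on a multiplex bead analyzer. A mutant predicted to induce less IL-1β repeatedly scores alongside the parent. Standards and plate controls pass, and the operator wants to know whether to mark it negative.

Possible cause: The robot standardizes delivery, but cells may internalize more of an opsonized mutant, offsetting its lower potency. Rereading the beads cannot detect this.

Check: Retest mutant and parent with and without serum pretreatment, plating each inoculum. Centrifuge, allow 30 minutes for entry, and treat for an hour with antibiotics known to kill both. Plate washed, lysed cells and calculate 100 × recovered colonies / input colonies, correcting for dilution. Take later cytokine readings and counts from a twin plate kept in antibiotics.

Confirm: Add cytochalasin D and vehicle wells for all four combinations, verifying inhibition by plating. A difference between serum conditions is inconclusive alone, because opsonization can depress IL-1β and uningested bacteria can elicit it.

Action: If more mutant enters and inhibition reduces release, flag a possible masked hit and retest at equal internal loads. If effective inhibition leaves release intact, reject the uptake explanation. If entry, survival, and cytokine all match the parent, record no detectable effect at comparable load, remembering that other stimuli may compensate.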